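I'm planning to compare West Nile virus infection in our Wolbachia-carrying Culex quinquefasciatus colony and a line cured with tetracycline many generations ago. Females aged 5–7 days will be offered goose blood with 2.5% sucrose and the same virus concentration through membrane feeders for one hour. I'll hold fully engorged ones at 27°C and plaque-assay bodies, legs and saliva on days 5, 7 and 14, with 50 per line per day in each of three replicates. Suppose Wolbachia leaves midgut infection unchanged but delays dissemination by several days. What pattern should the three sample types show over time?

I start with what each sample reports. A positive body means infection has established, positive legs mean virus has escaped the midgut, and positive saliva means it has crossed the salivary glands too. A delay in escape should therefore show in the legs and carry through to saliva.

Could virus decay in the warm feeder distort that? I would need a substantial dose loss, combined with one line consistently feeding later. West Nile virus in blood generally loses infectivity over many hours, so one hour should cost little, probably well under twofold. Both lines share that window, and back-titrating the meal before and after feeding would confirm it. I also wonder about lingering tetracycline effects, but many generations of recovery make direct drug effects unlikely.

So I expect similar proportions of positive bodies in both lines on days 5, 7 and 14, although body titres could be temporarily lower with Wolbachia because bodies also contain disseminated virus. Among infected females, legs should be positive less often in the Wolbachia line on day 5 and especially day 7, with the gap narrowing or closing by day 14. Saliva should be mostly negative in both lines on day 5, begin turning positive in the cured line around day 7, and possibly still lag in the Wolbachia line on day 14. Legs catching up would support a delay over a lasting block, although the gap between days 7 and 14 means I could only bracket its length.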